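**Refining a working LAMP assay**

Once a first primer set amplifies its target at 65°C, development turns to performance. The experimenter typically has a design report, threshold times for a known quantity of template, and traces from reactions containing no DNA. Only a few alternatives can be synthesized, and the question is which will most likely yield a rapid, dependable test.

The customary approach keeps F1c and B1c at 20-22 nt, but this excludes shorter designs that are often faster or cleaner. Two-strand melting calculations probably underestimate these self-folding stems. Instead, truncate both from their 5′ ends in matched steps of roughly 17, 15-16, 14 and 12 nt. Near 10 nt, amplification tends to slow. Because each primer set has its own optimum, compare every step in replicated 90-minute reactions, selecting first for quiet negative controls and then for speed. The range is provisional, so confirm background and detection limit in real samples.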